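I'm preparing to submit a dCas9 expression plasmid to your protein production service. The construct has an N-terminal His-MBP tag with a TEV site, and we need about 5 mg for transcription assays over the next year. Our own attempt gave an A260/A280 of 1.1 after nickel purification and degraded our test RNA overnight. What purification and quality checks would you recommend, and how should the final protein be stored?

I'd recommend adding heparin and size-exclusion steps after nickel. A ratio of 1.1 indicates bound nucleic acid, and the RNA degradation most likely reflects host RNase carryover.

1. Express about 4 to 6 L overnight at 18 °C, allowing for purification losses.
2. Lyse in 0.5 to 1 M NaCl and wash the nickel column extensively with 1 M NaCl and 20 mM imidazole to strip nucleic acid. Avoid adding RNase.
3. Cleave with TEV overnight at 4 °C, then remove the tag and His-tagged protease on nickel.
4. Load onto heparin at about 150 mM KCl and elute with a gradient to 1 M.
5. Finish on Superdex 200 in 20 mM HEPES pH 7.5, 250 mM KCl, 10% glycerol and 1 mM DTT.

Ask for over 95% purity at about 160 kDa, an A260/A280 near 0.6 and a guide-dependent gel shift. Repeat your overnight RNA test alongside a buffer-only control, and check that target DNA stays uncut. Test fractions for RNase before pooling, adding cation exchange if it persists.

Flash-freeze single-use aliquots at 5 to 10 mg/mL and store at −80 °C, where they should last the year. Please include the plasmid sequence so that both inactivating mutations can be confirmed.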